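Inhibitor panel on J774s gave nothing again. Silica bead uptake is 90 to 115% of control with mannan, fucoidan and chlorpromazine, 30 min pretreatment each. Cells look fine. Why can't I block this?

Most likely your panel misses the route. Beads of about 0.5 µm and up enter J774s mainly by phagocytosis, which doesn't depend much on clathrin, and silica offers no ligand for the mannose receptor. Try cytochalasin D at 5 to 10 µM, starting 30 minutes before the beads.

Next I'd suspect serum, since adsorbed proteins can direct silica to receptors that fucoidan doesn't block. Your readout may also be counting beads stuck to the outside, which you can exclude by confocal or, for FITC beads, by trypan blue quenching. Finally, inhibition fades after washout and gets masked once uptake plateaus, so keep the inhibitors present and use a 30 to 60 minute pulse at a lower bead dose.

One plate should separate these. Run vehicle, cytochalasin D, fucoidan at 100 µg/mL and a parallel 4 °C control, each with and without serum. A high signal in the cold means surface binding, fucoidan working only without serum implicates the protein coat, and a block by cytochalasin alone means actin-dependent uptake through other receptors. Include labelled acetylated LDL and transferrin to confirm that fucoidan and chlorpromazine, respectively, are working.

If only cytochalasin works, try combining receptor blockers, or simply report actin dependence. Macrophages often have enough overlapping receptors that blocking one changes little.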